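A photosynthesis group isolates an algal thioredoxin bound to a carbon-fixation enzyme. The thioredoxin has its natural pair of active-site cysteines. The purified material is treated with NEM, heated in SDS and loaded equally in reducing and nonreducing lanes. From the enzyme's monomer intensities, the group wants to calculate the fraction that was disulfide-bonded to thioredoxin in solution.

Let f be that fraction and s the share of bonds surviving preparation. Reduced monomer intensity R counts all the enzyme. Nonreduced monomer intensity N counts everything except surviving adducts. Therefore N = R(1 − fs), giving

1 − N/R = fs ≤ f.

The usual reading assumes s = 1. Yet a buried resolving cysteine may evade NEM and destroy most links during unfolding. If additional NEM cannot reach it, s stays constant, producing a reproducible underestimate.

Separating f from s requires more information. First, obtain the associated fraction A from the purified partners' molar ratio on a reducing gel. For one-to-one binding, linkage requires association, so

1 − N/R ≤ f ≤ A.

Second, push s toward 1 by substituting alanine for the resolving cysteine, then repeat the measurement. A value approaching A, with unchanged adduct migration, implicates that cysteine. Because substitution may also raise f, report the wild-type lower bound, A and the mutant value together.

This mechanism is inferred from PDI complexes, so test it in the algal pair without assuming any value for s.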